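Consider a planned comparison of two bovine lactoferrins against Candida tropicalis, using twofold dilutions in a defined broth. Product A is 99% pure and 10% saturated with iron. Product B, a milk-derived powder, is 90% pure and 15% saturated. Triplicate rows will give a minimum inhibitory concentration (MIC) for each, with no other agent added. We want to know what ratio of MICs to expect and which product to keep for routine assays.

Start with the simplest account of a clear well: enough empty binding sites are present to withhold iron from the yeast. Empty sites per gram are proportional to purity × (1 − saturation). That gives about 0.89 for A and 0.77 for B, predicting MICs much closer than one dilution step.

Part of this account holds, because an active powder loaded to around 70% saturation has no measurable activity. But the account also predicts that identically depleted products will nearly match, and a highly pure one can stay about three dilution steps weaker. The calculation omits something whose identity is unknown. We therefore have to measure R = MIC of A / MIC of B, with both on the same plates.

If both endpoints are on scale and R is indistinguishable from 1 given the triplicates, record the lots and use either. If not, R mixes two influences, iron and source, and one ratio cannot resolve both.

To get the missing comparisons, prepare each product in three states. The first is untreated. The second is depleted, through 24 hours of dialysis in pH 3 citrate and another 24 in water. The third is loaded, through 1 hour at pH 7.4 with ferric nitrilotriacetate at two irons per protein and then 48 hours of dialysis in water.

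Any unnoticed dilution inflates the apparent MIC by the same factor, so determine protein anew. Find iron by ICP-MS and compute saturation as [Fe] / (2 × [protein]) in molar units. Then assay the six portions simultaneously.

Within one product, source is constant, so MIC ratios reflect the iron treatment. Between depleted products at similarly low saturation, iron is matched, so the ratio reflects source. If that ratio reaches 1 because the weaker product improves, the evidence favours iron. If it stays far from 1, another difference is at work, though this design does not identify it.

Keep whichever product has the lower measured MIC in the form you will use.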